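A hasty reader of mass spectra might decide that the sugar fucose does nothing for antitrypsin's binding to elastase. In one variant it does help, but the advantage vanishes when the sugar chains' tips are trimmed to simplify analysis. The fucose, which remains attached, probably acts by repositioning those tips.

A blank western blot can be misread in the same way. A nanobody specific for paired histones H2A and H2B ignores each one loaded separately, yet detects them loaded together, probably because they pair again on the membrane. In both examples, the component under test is present, but something that it works through has been taken away.

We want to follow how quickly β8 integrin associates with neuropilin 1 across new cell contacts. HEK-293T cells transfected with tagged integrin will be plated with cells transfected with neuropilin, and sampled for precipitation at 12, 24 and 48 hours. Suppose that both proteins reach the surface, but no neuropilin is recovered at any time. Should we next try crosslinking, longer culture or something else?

Both suggestions assume that the necessary parts are already in place. Yet each protein has been installed by itself, like the histones in their separate lanes. Surface expression shows only presence, as finding the fucose does. In this system, the integrin needs neuropilin transfected into its own cell before it detectably recovers any from a neighbour. The empty time course would therefore be wrongly blamed on slow or fragile binding.

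Change the bait cells first. Give them integrin plus neuropilin with one cytoplasmic tag, and give the neighbours neuropilin with another, sparing binding motifs. Mix a day after transfection, and test at 48 hours beside the original design. Blot for the neighbours' tag, because total neuropilin would include complexes within the bait cells. Once that signal exceeds no-bait, empty-vector neighbour and combined-lysate controls, return to the earlier times, normalising each to recovered integrin.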